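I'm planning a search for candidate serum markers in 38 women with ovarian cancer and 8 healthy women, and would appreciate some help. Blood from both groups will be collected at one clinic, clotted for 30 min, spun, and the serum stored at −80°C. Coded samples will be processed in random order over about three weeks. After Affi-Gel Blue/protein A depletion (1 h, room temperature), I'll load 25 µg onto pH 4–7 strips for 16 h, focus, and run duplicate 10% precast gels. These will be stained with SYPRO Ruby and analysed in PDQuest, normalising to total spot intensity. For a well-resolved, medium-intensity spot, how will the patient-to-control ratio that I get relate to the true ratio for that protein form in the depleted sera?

The step I would examine most closely is normalisation. Loading equal protein and dividing by total spot intensity measures each spot's share of the displayed protein. Ovarian cancer often raises acute-phase proteins such as haptoglobin and alpha-1-antitrypsin, which are prominent after depletion and could enlarge the patients' denominator. However, other abundant proteins, including transferrin and apolipoprotein A-I, tend to fall. As a rough estimate, the net shift might be 10–30%. That matters for a 1.2-fold difference, but the total would have to double to erase a twofold increase.

Proteins could also be cleaved or modified during depletion and the long strip loading. To distort the ratio, this would have to affect the groups differently. Your collection and clotting are matched, serum is rich in protease inhibitors, strip loading is denaturing, and random order spreads processing drift across both groups. Shared proportional losses cancel. Affi-Gel Blue does bind proteins besides albumin, but that lies upstream of the depleted sera you are asking about.

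The stain could compress ratios if spots approached background or saturation. SYPRO Ruby is linear over roughly three orders of magnitude, and 25 µg is a modest load, so a well-resolved, medium-intensity spot is unlikely to suffer appreciably from either.

Your measured ratio should therefore approximate the true ratio for that protein form, expressed relative to total protein in the depleted sera, without substantial systematic compression or inflation. A true twofold difference should appear near twofold, with gel scatter of roughly 20–30% per measurement reduced by averaging and the eight controls limiting precision. If you want a ratio per volume of serum, account for each sample's depleted protein yield. The plan is suitable for finding candidates as it stands.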